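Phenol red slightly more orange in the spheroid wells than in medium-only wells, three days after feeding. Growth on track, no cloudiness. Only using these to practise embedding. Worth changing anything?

No, that's normal. Cells release lactate and CO2, so after three days their medium should be a little more orange than in wells without cells. With growth on track and no cloudiness, they're fine for embedding practice.

Carry on with your usual feeding, or swap half the medium every two to three days if you're keeping them a while. I'd only feed more often if the wells start turning properly yellow between changes, and only suspect contamination if one goes yellow overnight or turns cloudy.

Since these are for practice, try tinting a few with a little eosin or methylene blue after fixation. It makes them much easier to see in the mould and to find when trimming the block. Leave it out for real fluorescence samples, as the dye can interfere with imaging.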